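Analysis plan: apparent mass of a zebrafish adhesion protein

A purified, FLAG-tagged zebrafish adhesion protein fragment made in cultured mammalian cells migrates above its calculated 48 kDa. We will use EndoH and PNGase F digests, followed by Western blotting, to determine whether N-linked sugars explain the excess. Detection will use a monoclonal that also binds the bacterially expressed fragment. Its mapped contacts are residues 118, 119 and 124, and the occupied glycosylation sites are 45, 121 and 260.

Expected outcome. We will treat a faint or missing PNGase F band as a foreseeable result. Site 121 falls between the antibody's contacts, and digestion replaces its asparagine with aspartate. Binding to bacterial protein shows that sugar is dispensable, but that protein retains asparagine and cannot demonstrate tolerance of the added charge. This concern rests on few observations, so the controls will decide whether it applies.

EndoH leaves the asparagine in place, and we expect that detection may survive. Mixed glycans could produce a downward smear, while mainly complex glycans would barely move.

Measurements. Every digest will be examined by Coomassie staining, anti-FLAG blotting and monoclonal blotting, alongside enzyme-only lanes. Mass will be read from the first two, because the monoclonal could miss the fully digested product and show only residual glycosylated forms.

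Decision rules. A stained, FLAG-positive band near 48 kDa will support N-linked sugars as the source of the excess, whatever the monoclonal shows. Two blank blots will prompt a transfer check. Absence from the stained gel as well will suggest sample loss.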